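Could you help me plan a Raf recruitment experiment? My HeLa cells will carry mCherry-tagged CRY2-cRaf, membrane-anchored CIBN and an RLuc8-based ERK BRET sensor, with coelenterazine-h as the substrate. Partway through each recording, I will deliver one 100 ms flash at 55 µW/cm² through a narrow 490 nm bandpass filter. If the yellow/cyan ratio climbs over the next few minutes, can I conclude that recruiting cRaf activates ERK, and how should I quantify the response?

Yes, you can read that climb as ERK signaling. The stimulus deserves a look whenever cells are lit during a luminescence recording. Five seconds at 440 nm, around 1 to 2 mJ/cm², dims the cyan output of RLuc8 with coelenterazine-h and lifts this ratio even in cells with no CRY2, and the luminescence takes up to two minutes to return. Your filter, however, passes a narrow band at 490 nm. That light activates CRY2, yet leaves cyan emission and the ratio undisturbed even after five seconds at 180 µW/cm². Your flash is fifty times shorter and about a third as intense.

Run the experiment this way:

1. Check recruitment in a spare dish by giving the flash and watching mCherry move to the plasma membrane.
2. Keep the recording dishes away from room light so that CRY2 starts in its resting state.
3. Add coelenterazine-h and collect both channels until the ratio gives a steady baseline.
4. Deliver the flash between exposures, so that stimulus light stays out of the images, and resume recording straight away.
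5. Include the ordinary negative control of cells with sensor and substrate but no CRY2-cRaf. Give them the same flash and follow cyan, yellow and the ratio from baseline until three minutes afterward. Expect a flat ratio.
6. Subtract background from each channel, divide yellow by cyan for each cell, and divide that trace by its mean before the flash.
7. Summarize the onset, peak height and time to peak across independent dishes.

You have no reason to discard the first two minutes or apply a correction for the light. Keep your 490 nm flash as designed, and report a rise in the CRY2-cRaf cells as ERK activation.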